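Automated pollen scoring is meant to tell a breeder what fraction of grains are viable. It divides stained objects by total grains. But some genotypes carry small stained blobs, probably expelled cytoplasm, and these get counted as viable grains. Every slide from such a plant can agree, and every slide will read too high.

The general point is that a program which recognises things by outline also accepts their imitators, and repeating the measurement repeats the mistake. Now take a problem from materials science.

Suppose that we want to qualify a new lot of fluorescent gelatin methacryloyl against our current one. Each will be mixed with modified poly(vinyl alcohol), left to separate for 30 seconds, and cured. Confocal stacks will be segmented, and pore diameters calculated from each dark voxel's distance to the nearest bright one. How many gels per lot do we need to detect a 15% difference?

Before you reach for a power calculation, notice that any bright boundary will qualify as a wall. Matrix droplets can become trapped inside pores as the blend coarsens, and, like the blobs, they may turn up in just one material. Here the imitator shrinks the result. A central 10 µm droplet in a spherical 100 µm pore leaves an inscribed diameter of only 45 µm. More gels could simply make us more confident in rejecting a lot whose wall spacing is fine.

So begin with a pilot, and inspect the pores of both lots. Pollen blobs are removed by size, but droplets are identified by being completely enclosed in pore space in three dimensions. Reassign those islands to pore in a copied mask, recording their volume fraction separately. Validate against manual wall-to-wall widths, and then calculate your replicate number from the corrected variation between gels.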